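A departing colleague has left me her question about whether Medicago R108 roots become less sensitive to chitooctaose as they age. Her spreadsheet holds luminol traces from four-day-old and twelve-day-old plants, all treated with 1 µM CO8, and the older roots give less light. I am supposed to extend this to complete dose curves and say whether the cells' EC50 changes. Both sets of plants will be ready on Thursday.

What will actually be in the wells? Medicago chitinases can chop up half the CO8 in roughly 10 minutes. If older roots do this faster, ordinary curves could make equally sensitive cells look different. An extra wash won't settle it, because tissue retains and replaces the enzymes.

For first-order decay, the average fraction left is (1 − exp(−kT))/(kT), with k = ln(2)/half-life. Over T = 40 minutes, that is about a third. I can't just rescale the EC50, though, since the burst is early and larger fragments still act. I have to slow the cleavage during exposure itself.

On Thursday I will cut 5 mm segments and rest them overnight in 200 µL water each. On Friday, half get 30 minutes in the chitinase inhibitor acetazolamide at 1 mM, and half get vehicle. I am aiming for 0.1% DMSO throughout and must check for undissolved drug.

Next I will swap in 200 µL of CO8 with 20 µM luminol and 10 µg/mL horseradish peroxidase. The inhibitor wells must get 1 mm-segment-matched tissue and, above all, 1 mM acetazolamide again in this mix. Recording starts straight away and runs for 40 minutes. My doses will run from 0.1 nM to 10 µM, extended if a plateau is missing.

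After subtracting each series' own no-CO8 wells, I will fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h). The tops stay separate, since protection can enlarge the burst.

To confirm protection, I will run timed bath samples from both treatments on MALDI-TOF in 2,5-dihydroxybenzoic acid, along with the stock to look for shorter oligomers. Carbonic anhydrases are inhibited too, so I need matched pH, flg22 controls and tissue-free peroxide controls.

I can't predict how far the EC50 will move. I will report both values at each age and base the comparison on the protected ones, labelled apparent because some loss remains.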